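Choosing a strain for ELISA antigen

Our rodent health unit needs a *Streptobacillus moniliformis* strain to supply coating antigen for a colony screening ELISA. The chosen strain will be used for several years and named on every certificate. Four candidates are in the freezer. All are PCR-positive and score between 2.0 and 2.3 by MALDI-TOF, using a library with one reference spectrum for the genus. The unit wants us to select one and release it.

With only one reference spectrum, a sister species has no competing entry to match. It can exceed 2.0 and pass PCR even though distant relatives score poorly, leaving the ELISA based on the wrong organism.

1. **Relabel the candidates "*Streptobacillus* sp."** Shared peaks and primer sites mean that even the top scorer is established only to genus.

2. **Sequence nearly all of 16S, including the first 300 bases.** Expect near-perfect identity to the type strain, since sister species can pass 98%.

3. **Build a bootstrapped maximum-likelihood tree from concatenated *groEL*, *recA* and *gyrB* alignments.** Include type strains and several confirmed isolates to reveal the species cluster.

4. **Release only a candidate inside that cluster.** Neighbours may be other species. Decide borderline cases by two-way average nucleotide identity to the type strain, with a boundary of 95–96%.

5. **Add confirmed spectra and test the nearest relative by score and dendrogram.** Reports of this error are few and inconsistent across laboratories, so check whether it happens here.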